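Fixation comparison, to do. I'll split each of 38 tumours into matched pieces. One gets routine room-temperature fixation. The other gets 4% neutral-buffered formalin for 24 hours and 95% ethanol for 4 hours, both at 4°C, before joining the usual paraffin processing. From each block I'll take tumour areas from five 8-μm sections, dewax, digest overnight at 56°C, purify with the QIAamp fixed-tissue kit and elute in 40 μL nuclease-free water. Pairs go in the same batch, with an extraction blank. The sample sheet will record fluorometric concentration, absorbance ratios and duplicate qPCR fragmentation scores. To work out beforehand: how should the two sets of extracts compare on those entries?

If this comparison misled despite clean blanks and agreeing duplicates, the cause would probably lie before purification. One possibility is incomplete cold fixation, leaving the centre of a piece to degrade. Cooling does slow crosslinking, but it also suppresses nucleases, formaldehyde still penetrates a few millimetres within 24 hours, and cold ethanol continues fixation before warming. Reversing the comparison would take unusually thick pieces.

Another is that residual crosslinks block polymerase, so qPCR reports chemical damage as fragmentation. Overnight digestion and the kit's standard 90°C incubation remove much of this in both arms. What remains may contribute to the cold advantage, but it still represents a real difference in usable template, although the score is not a pure measure of length.

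Finally, five sections can contain different numbers of nuclei in matched blocks. This could readily shift an individual pair's yield twofold, as a rough estimate, but should not consistently favour either arm, and a long-to-short amplicon ratio largely cancels input differences.

The clearest difference should therefore be in the qPCR scores, with most cold-fixed extracts showing less fragmentation and better amplification of long targets. Fluorometric concentrations should overlap widely, being similar or somewhat higher after cold fixation because intact double-stranded DNA binds dye better. Absorbance ratios mainly reflect the shared purification and should be similar, with A260/280 around 1.8 to 2.0 and A260/230 more variable, especially in dilute water eluates. The blank should contain no meaningful DNA.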